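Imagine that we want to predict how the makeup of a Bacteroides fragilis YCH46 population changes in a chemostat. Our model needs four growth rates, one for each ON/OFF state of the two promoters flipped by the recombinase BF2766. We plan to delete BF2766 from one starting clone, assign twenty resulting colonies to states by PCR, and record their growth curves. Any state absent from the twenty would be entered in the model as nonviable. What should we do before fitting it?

A hasty fit could declare three perfectly viable states dead. In YCH46, deleting BF2766 freezes both promoters and can give you just one combination, yet all four can be grown.

So construct several deletion lineages independently, and type a few colonies from each. If states are still missing, put BF2766 back into one mutant on a replicating, nonintegrating plasmid. Confirm by PCR that both promoters flip, passage several cultures without antibiotic, and type about 30 sensitive clones. This yields all four states in this strain, though a rare one takes more screening and the route has no proven edge over alternatives. Restreak, and verify plasmid loss, gene absence and stable orientations before measuring growth.

A student asks, "Why would the colonies all match, and does the answer change what we do?"

They might reflect the culture's dominant orientations. One promoter is nearly balanced, however, so descent from a single founder would explain that promoter better. The cause is unconfirmed, but returning the enzyme restarts flipping either way. Collect the four strains, and fit their measured rates.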